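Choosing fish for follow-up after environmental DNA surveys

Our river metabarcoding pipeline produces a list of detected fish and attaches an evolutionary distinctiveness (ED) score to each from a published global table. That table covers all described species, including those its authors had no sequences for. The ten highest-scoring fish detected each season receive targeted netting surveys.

Verify imputed scores before they decide a survey.

1. Flag them and identify their method. Tree-derived scores can remain sound, whereas genus or family means overshoot by roughly two fifths, and dividing up relatives' ED undershoots by up to half. Hybrids can also err.
2. Recalculate ED across complete dated trees, placing missing fish by taxonomy, so that scores are comparable. Rank the medians, then filter to detections.
3. Failing that, require independent divergence evidence, since imputation can wrongly admit or exclude fish.
4. Plot old against new scores, because published experience is mixed.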